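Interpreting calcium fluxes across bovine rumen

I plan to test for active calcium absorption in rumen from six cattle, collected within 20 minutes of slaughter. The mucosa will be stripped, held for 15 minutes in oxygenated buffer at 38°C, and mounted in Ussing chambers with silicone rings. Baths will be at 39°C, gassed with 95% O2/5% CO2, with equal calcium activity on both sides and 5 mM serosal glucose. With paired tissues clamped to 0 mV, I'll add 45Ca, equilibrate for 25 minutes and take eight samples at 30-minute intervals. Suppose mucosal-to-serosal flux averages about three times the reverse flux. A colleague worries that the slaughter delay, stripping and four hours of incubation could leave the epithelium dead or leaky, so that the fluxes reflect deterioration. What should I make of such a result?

The Ussing method was developed on frog skin, a tough, layered epithelium that can be isolated as a sheet, survives on bath oxygen and keeps its barrier for hours. Rumen shares these properties well. It is a stratified, keratinised epithelium, much hardier than small intestinal mucosa, and stripping the muscle improves its oxygen supply. A 20-minute collection delay and four to five hours in warm, gassed buffer with glucose are within its normal tolerance, while silicone rings limit edge damage.

Deterioration also predicts the wrong result. With equal calcium activities and no voltage, a leak raises both fluxes equally and pushes their ratio towards one. Producing a threefold ratio by damage would require the tissues assigned to one direction to be consistently much leakier across six animals, which is implausible with conductance-matched pairs.

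The thick epithelium could delay tracer equilibration beyond 25 minutes, but this would mainly depress the earliest fluxes, and eight samples will reveal the plateau.

The result should be read as active net calcium absorption, equal to about twice the serosal-to-mucosal flux under these conditions. It should be calculated from the steady periods, with stable conductance and reverse flux providing a direct answer to the colleague's concern.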